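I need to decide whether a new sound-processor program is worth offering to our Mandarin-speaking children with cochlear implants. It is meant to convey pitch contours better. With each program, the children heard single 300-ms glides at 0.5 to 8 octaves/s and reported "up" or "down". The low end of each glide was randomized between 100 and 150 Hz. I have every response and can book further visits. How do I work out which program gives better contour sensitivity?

Most people would run a paired test on pooled thresholds. That could pick the wrong program. Children partly answer "up" because a sound is high, even for steep falls and despite randomization, so a program that changes perceived height can shift scores without improving contour sensitivity.

First, split each program's data by direction. Opposite trends against base frequency, or deteriorating steep falls, indicate answers based on height.

Next, retest both programs in counterbalanced order. Play a reference followed by its copy and its reversal, shuffled and all covering one frequency range, and have the child pick the mismatch. This largely neutralizes height. Use doublings from 0.17 to 11 octaves/s and adjust individually, since the expected threshold of around 2.5 is only loosely established.

Fit Weibull curves against log rate by target direction, with a wide lapse prior of 0 ± 30%. Take the threshold where the z-transformed accuracies sum to 0.77, because stricter criteria run into children's plateaus.

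Finally, compare log thresholds within children, reporting unmeasurable cases for each program. Confirm any benefit for Mandarin tone identification separately.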